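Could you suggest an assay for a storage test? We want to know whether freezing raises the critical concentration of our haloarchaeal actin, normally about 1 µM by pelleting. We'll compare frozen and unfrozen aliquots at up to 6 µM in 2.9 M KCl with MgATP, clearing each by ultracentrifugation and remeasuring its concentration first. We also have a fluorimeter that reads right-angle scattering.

Aggregates from thawing would be the usual concern, but your clearing spin deals with those. I'd think harder about the fluorimeter, which reports assembly only if the products are also big enough to see. When a signal depends on a second condition, real activity can go unrecorded. In the late chick tailbud, the standard marker gene for retinoic acid barely stains although signalling is active, and it takes a different target gene to show it.

Your filaments could be overlooked too, leading you to discard sound stocks. At least one haloarchaeal actin can pellet with ATP and give no scattering signal in salt buffer alone. A crowding agent brings the signal out, probably by bundling filaments.

Use scattering, then, but pilot 6 µM protein with and without 17.6% PEG 8000, starting with 3 mM MgATP. Include ADP and protein-free controls, and watch for salt crystals. Read each concentration series at 315 nm after three hours at 37 °C, subtract PEG blanks and fit the breakpoint. Expect the unfrozen value to lie near that from PEG-free pelleting, and confirm this before judging the frozen stock.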